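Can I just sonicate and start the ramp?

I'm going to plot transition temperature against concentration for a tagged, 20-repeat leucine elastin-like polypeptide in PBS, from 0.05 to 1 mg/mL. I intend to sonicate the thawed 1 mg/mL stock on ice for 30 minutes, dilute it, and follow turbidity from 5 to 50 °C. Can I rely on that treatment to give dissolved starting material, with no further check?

Yes, that is a workable preparation for thawed stock at 0.5–1.0 mg/mL. But your curve needs single chains at known concentrations, and for that you do need a check.

After heating to 50 °C, a tagged 20-repeat leucine construct remains aggregated through several minutes at 5 °C, where chains of 80 or 160 repeats redissolve. At the top of your range it leaves visible precipitate. At 0.05–0.1 mg/mL it leaves submicron particles, so a cuvette can look ready when it isn't. The picture isn't consistent between labs, which is why step 6 tests your own construct.

1. Thaw on ice and sonicate on ice for 30 minutes, topping up the ice as the bath warms.
2. If you clarify the stock with a cold spin, keep the pellet and run it on a gel beside the supernatant. Measure concentration after the spin, because any pelleted protein would make your nominal values too high.
3. Dilute with ice-cold PBS into chilled tubes. Assembly occurs at about 15–20 °C, so standing on the bench can start the transition early.
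4. Run dynamic light scattering at 5 °C on the stock and the dilutions. You want a size under about 10 nm. This is the check that matters most. If the size is larger, try more sonication and measure again before using the sample.
5. Ramp each passing sample from a prechilled holder, using the same heating rate and definition of transition temperature throughout.
6. Cool one concentrated and one dilute sample back to 5 °C for a few minutes and size them again. That tells you whether yours resets.

Sonication gives no lasting protection, and the protein precipitates again on heating. Diluting a used cuvette to get the next point could therefore carry aggregates down the whole series. Prepare a separate aliquot for every concentration and replicate, and build the plot from first heatings.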